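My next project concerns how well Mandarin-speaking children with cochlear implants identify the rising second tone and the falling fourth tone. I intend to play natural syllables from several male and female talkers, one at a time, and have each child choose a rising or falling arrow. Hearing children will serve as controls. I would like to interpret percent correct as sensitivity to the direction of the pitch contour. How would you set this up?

First find out whether the arrows measure direction alone. With 300-ms harmonic sweeps, children label shallow changes partly by overall pitch height, even when height varies at random, and implant users often call steep falls "up". Syllables may behave differently, but mixing talkers is no guarantee of protection.

1. Measure each token's lowest fundamental frequency (F0), highest F0 and duration. Its average rate in semitones/s is 12 × log₂(highest/lowest) divided by the contour's duration in seconds.

2. Give rising and falling tokens identical F0 ranges, resynthesising the contours if necessary. Include shallow and steep versions at several base F0s. Match duration and loudness too, since these can reveal the tone.

3. Pilot the arrow task in both groups, with about 140 trials per child.

4. Pool several hundred shallow trials across children and plot the proportion of "rising" answers against base F0. An upward slope means that height is influencing the labels. With harmonic sweeps this effect fades above about 8 semitones/s, which gives you a starting definition of shallow.

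5. Plot accuracy against rate separately for rises and falls in each group. Look for falls getting worse as they get steeper.

6. If you see neither pattern, keep the arrows.

7. If you see either, switch to odd-one-out. Play a reference syllable and two more, one with its contour reversed, and ask which differs. Hold talker, syllable and F0 range constant within the trial, and vary the base between trials. Start with 300-ms gaps and ±3 dB of level variation per token. Repeat both checks to confirm that the pattern has gone.

8. If a pattern appears but naming the tone is essential, retain the arrows and report the rate at which d′ reaches 0.77. Here d′ is the z-transformed proportion of "rising" answers to rises minus that to falls.

Since your aim is contour sensitivity, run the pilot now and move to odd-one-out if either plot shows a bias.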